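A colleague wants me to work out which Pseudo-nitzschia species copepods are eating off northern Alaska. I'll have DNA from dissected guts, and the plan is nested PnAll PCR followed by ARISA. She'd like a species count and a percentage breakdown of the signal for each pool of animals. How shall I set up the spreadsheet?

Identities must come before totals. In Alaskan seawater and ice, this assay commonly shows Fragilariopsis oceanica at 190 bp, inflating richness and shrinking true proportions if counted. Guts may carry it too. I'll calibrate against sequenced products, sequence common peaks, and sort them into confirmed Pseudo-nitzschia, F. oceanica and unassigned. I'll try counting and dividing by confirmed targets alone first, then see whether using all peaks changes the answer. Since unassigned peaks could be Pseudo-nitzschia, she'll get results marked as confirmed species only, plus the other two groups' shares of total signal.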